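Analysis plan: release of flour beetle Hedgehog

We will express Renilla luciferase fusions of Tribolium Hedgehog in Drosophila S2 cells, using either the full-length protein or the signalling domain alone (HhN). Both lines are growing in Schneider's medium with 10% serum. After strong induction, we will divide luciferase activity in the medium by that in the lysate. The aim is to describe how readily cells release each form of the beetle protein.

Lysate activity includes uncleaved precursor, which needs cholesterol to mature and is barely secreted. S2 cells cannot make sterols, and serum may supply too little during overexpression, so poor processing could resemble retention by the anchor. We will therefore give both lines 1× water-dispersible cholesterol for five days before induction and throughout expression. Because the evidence comes from fly Hedgehog fusions, we will also blot lysates grown with and without supplement, reporting processed/(processed + precursor) beside the secretion ratio. If cholesterol is limiting, full-length cleavage and release should rise while HhN release does not.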